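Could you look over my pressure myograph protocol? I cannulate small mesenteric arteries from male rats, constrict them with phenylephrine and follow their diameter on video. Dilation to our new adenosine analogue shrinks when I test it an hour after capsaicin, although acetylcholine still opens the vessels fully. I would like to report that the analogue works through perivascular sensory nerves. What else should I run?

Find out whether those arteries still make nitric oxide (NO). Capsaicin liberates calcitonin gene-related peptide, which can almost eliminate stimulated endothelial NO within an hour. Prostanoids fill the gap, so acetylcholine looks normal. The evidence comes from one laboratory's rat mesenteries, so check your own preparation.

In companion segments, apply 100 nM acetylcholine with both 10 µM indomethacin and 70 mM KCl, before and an hour after capsaicin or vehicle. Then compare your analogue between groups under indomethacin plus 100 µM nitro-L-arginine, matching phenylephrine tone. A surviving difference supports sensory nerves.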